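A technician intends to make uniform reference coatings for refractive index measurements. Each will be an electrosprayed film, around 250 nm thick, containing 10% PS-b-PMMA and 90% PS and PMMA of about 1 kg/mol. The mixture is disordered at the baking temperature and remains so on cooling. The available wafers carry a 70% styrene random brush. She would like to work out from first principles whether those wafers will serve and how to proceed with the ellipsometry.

Begin with what gives a film an orientation. Cylinders have a long axis and lamellae have a layer normal, and either makes an angle with the substrate. Changing that angle changes which material touches each interface, and thus the film's free energy. Tuning a brush is a way of influencing which angle is favored.

A brush rule found for neat copolymer need not hold for another formulation and process. Indeed, in thick sprayed PS-b-PMMA containing about half very short homopolymer, ordered cylinders lie flat on a brush expected to stand them up. Heavily blended cylinders and lamellae therefore need their orientation measured through the whole film.

This mixture, however, is disordered. It has no domain axis, so there is no angle for the brush to select, and the argument for retuning stops at its first step. The ellipsometric signal comes from reflections at the boundaries of an effectively uniform coating.

She should use the available wafers, measure one before coating to account for the oxide and brush, and fit the baked film's thickness and refractive index in the ordinary way.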